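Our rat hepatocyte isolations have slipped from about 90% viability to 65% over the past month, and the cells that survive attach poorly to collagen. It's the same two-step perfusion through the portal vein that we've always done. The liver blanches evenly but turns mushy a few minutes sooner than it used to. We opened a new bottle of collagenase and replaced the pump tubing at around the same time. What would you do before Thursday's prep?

My best bet is overdigestion by the new collagenase. Lots differ considerably in collagenase and other protease activity, and early softening with poor attachment fits that well. Even blanching argues against a cannulation problem. The tubing comes second, since a different bore changes flow and a different length changes delivery temperature.

1. Compare the two lots' certificates, including clostripain and tryptic or caseinase activity. If you dose by weight, you may be adding much more enzyme than before. Borrow some of the old lot or another proven one if you can, as that is the cleanest test.
2. Pump into a measuring cylinder for a minute with the cannula attached, and restore your usual flow, typically 20 to 30 mL/min for an adult rat. Check that buffer leaves the tip at 37 °C, look for bubbles at the joints, and flush the new tubing thoroughly.
3. Make fresh buffers and confirm pH 7.4 at working temperature, with EGTA only in the first and calcium in the second. Dissolve the enzyme just before use.
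4. If flow and temperature are right and you have only the new lot, use about 25 to 30% less on Thursday, or match the old activity if the certificates show a larger gap. Stop by the tissue rather than the clock, when a gentle press leaves an indentation and fine cracks appear under the capsule.
5. Release the cells gently into cold medium containing serum or BSA, and wash promptly at 50 g for about three minutes. Plate on a collagen batch that you know works.

Have Percoll ready, since a spin through roughly 40 to 45% isotonic Percoll at 50 to 100 g for ten minutes removes most dead cells, although it won't repair damaged survivors. If digestion time returns to normal but viability stays low, request samples of other lots and reserve the best, or switch to a purified blend such as Liberase.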